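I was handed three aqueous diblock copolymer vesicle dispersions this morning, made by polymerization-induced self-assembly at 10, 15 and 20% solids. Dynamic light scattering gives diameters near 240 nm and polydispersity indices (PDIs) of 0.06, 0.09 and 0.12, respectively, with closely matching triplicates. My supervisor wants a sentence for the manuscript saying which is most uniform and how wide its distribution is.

The natural first move is to pick 0.06, call it narrow and quote its square root, about 24%. But PDI comes from faint curvature in an intensity-weighted decay. A few aggregates raise it, while small spheres barely register. My order could be backwards, and the triplicates show only precision.

I will first check all three by transmission electron microscopy for mixed shapes. Then I need small-angle X-ray scattering at about 1% w/w, extending below q ≈ π/R, with R the mid-membrane radius. I will fit vesicles with independent Gaussian spreads in radius and wall thickness, allowing for smearing and holding the stabilizer's radius of gyration at √(contour length × Kuhn length/6).

The manuscript's width and ranking will both come from σR/R, the fitted standard deviation divided by the mean radius. Around 15% would justify “relatively narrow”, whereas around 30% would be broad. I cannot rescale √PDI instead, since it can err in either direction. For now, my sentence will list the z-averages and PDIs and say that uniformity is unestablished.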